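Someone studying ancient dental plaque would naturally assume that DNA matching a gum bacterium belongs to it. Yet a sister species missing from the database matches too. It lacks certain virulence genes and is better represented in old samples, so pooling the two makes those genes look recently acquired.

A lung-function reference pooled across ancestries predicts larger volumes in the very old than any earlier group reference. The probable reason is that the ancestry mix changes with age, and the fitted curve absorbs that change. In both cases, a change of membership can pass for a change in the members.

**Exercise**

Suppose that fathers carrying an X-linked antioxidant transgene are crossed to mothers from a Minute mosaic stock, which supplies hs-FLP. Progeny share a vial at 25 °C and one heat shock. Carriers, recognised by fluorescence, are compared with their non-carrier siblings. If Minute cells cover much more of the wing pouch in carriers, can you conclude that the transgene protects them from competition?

**Solution**

No. A father's X goes only to daughters, so carriers are female and controls male. Sex corresponds to species or ancestry, and genotype to era or age. Even an inert transgene would appear protective. Because the separation is complete, sorting these data afterwards cannot help.

It is an observed fact, with no known mechanism, that Minute cells cover substantially less of the pouch in males. Border apoptosis does not detectably differ, neutral clones show no gap, and autosomal FLP doesn't remove it.

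Set up a matched cross with fathers lacking the transgene, heat-shock both together, and compare daughters with daughters. Then test protection directly by measuring the apoptotic fraction of losers within two cell diameters of winners.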